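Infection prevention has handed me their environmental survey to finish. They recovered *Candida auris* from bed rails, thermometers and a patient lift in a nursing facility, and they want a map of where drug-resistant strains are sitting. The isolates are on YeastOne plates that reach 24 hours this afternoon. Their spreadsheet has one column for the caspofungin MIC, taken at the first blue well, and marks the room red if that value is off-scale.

That rule could turn rooms red for nothing. Wild-type cells can be inhibited yet active enough to keep a whole caspofungin row pink. For those rows, I'll disregard color, use the magnifying mirror, and log the first concentration where growth falls to about half the control's. Only rows without that drop stay off-scale.

I also need columns for micafungin and anidulafungin, read by color. Either one above 0.25 mg/L sends the isolate for *FKS1* sequencing. Since the cutoff is tentative and growth reading is off-label, I'll check both with known mutants and wild types before mapping anything.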